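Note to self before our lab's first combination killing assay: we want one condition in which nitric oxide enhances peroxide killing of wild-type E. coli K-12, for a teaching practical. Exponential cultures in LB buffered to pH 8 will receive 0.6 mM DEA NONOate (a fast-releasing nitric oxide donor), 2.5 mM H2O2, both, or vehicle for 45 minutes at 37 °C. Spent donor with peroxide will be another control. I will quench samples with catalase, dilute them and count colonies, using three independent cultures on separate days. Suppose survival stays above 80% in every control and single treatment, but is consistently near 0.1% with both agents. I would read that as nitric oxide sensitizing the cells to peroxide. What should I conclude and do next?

The two agents have to overlap in time, so consider the donor first. From memory, its half-life is about two minutes at pH 7.4 and 37 °C, and because decomposition is driven by protons, pH 8 should stretch that to roughly eight minutes. At about 1.5 molecules per donor, you release up to 0.9 mM nitric oxide, mostly in the first twenty minutes. Much will oxidize or escape, but micromolar levels are enough to inhibit respiration, so the exposure should be ample while peroxide is present.

Could two mild stresses simply be adding up? Independent survivals of at least 80% predict at least 64% together. You would see 0.1%, over six hundred times lower, on three separate days. Growth in the controls could mask some killing, but 45 minutes allows only about two doublings, and a factor of four cannot close that gap.

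Perhaps the active ingredient is diethylamine or nitrite left by the donor. Spent donor with peroxide tests that, and those cells survive. The buffer makes a pH shift unlikely too. Killing might also continue on the plate, especially as nitric oxide can inhibit catalase. By sampling time, though, five or six half-lives have passed, that inhibition is reversible, and dilution further reduces whatever survives the quench.

The direction also fits what I know of E. coli, where blocking respiration builds up reducing power that recycles iron and drives peroxide damage to DNA. Your counts would not establish that mechanism, or distinguish nitric oxide itself from its short-lived products, but the practical needs neither.

I would therefore run the assay unchanged and, given those numbers, confidently conclude that nitric oxide released by the donor sensitizes these cells to peroxide under these conditions. Adopt that condition and write the class protocol, using your observed counts to choose the dilutions students will plate.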